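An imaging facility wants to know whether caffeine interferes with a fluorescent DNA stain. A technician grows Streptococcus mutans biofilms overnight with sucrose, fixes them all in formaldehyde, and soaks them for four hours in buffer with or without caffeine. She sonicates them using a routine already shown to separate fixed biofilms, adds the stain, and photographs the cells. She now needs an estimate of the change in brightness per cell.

Suppose a fraction f of cells stays in clumps. The true mean brightness is (1 − f)S + fC, where S and C are the means for free and clumped cells. Measuring only free cells therefore errs by f(S − C).

In living biofilms, caffeine can raise f, apparently by inducing a matrix-binding lectin, so sonication must be calibrated on the most resistant group. These cells were fixed before exposure and cannot induce anything. Thus f stays small in both groups. Keep the routine, subtract background, and report S(caffeine)/S(buffer).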